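The yeast assay I have been reading about is meant to reveal whether faulty lipid synthesis makes α-synuclein, specifically, clump and become toxic. Soluble controls suggest that it does. But harmless fluorescent protein also forms spots once anchored to a membrane, because these cells struggle with membrane-bound proteins in general.

My other reading concerns a test-tube reaction that attaches ubiquitin to proteins. Leave out the carrier protein and the product disappears, which seems to prove that it passes ubiquitin along. Yet a version unable to carry any can support the reaction, by means still unknown.

I take from both that a control can remove too much, losing the physical burden together with the interesting property.

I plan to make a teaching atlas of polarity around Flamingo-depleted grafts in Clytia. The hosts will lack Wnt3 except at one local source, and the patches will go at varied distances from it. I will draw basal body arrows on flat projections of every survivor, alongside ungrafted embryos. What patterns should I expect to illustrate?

My reference embryos lack the whole insertion, so anything an insertion does will look specific. The patch is my equivalent of the membrane load or the inactive carrier, and I could end up presenting its most dramatic physical effects as Flamingo phenotypes.

The analogy cannot give me the patterns, which come from rather thin Clytia evidence. An incompletely integrated graft can act as an aboral pole without any knockdown, probably through strain or altered adhesion. Even distant cells turn their aboral sides towards it. True Flamingo depletion leaves oral and lateral neighbours normal and reverses those on the aboral side, although near the Wnt3 source I should expect no reversal.

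Both patterns include reversal behind the graft, so that alone tells me little. I will add control grafts and reconstruct cortical actin in uncompressed embryos before drawing any arrows. Protrusions, rosettes and smooth borders ringed by elongated cells will go on a separate page. Only flush, unflagged grafts far from the source will illustrate Flamingo's role.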